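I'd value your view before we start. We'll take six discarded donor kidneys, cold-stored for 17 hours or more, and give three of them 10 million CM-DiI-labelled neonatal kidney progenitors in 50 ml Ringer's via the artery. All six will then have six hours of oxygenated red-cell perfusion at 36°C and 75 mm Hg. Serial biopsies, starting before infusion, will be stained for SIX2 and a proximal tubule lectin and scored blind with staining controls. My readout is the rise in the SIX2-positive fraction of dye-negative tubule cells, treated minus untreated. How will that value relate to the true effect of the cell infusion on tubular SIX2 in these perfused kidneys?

Let's imagine we get the wrong value despite clean staining controls, and trace it back. Could cold storage, rewarming or perfusion have switched on SIX2? Possibly, but both groups experience them, and we subtract both the baseline and the untreated rise. To fool us, they would have to act differently in the two groups. Donor differences could do that by chance with three kidneys each, but the circuit gives us no systematic bias. The untreated kidneys should receive the same 50 ml of Ringer's.

What staining controls can't establish is whose cells we're counting. The progenitors express SIX2 themselves, so any that lacked dye could pass for responding host cells. However, CM-DiI survives fixation well, and six hours allows almost no dilution by division. These cells would also have to leave the vessels and settle within lectin-positive epithelium, when most should lodge in glomeruli and capillaries. Ten million cells among many billions of tubule cells is roughly a tenth of a percent at most, and we'd miscount only a small part of that.

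Conversely, dye could pass to host cells and exclude genuine responders. To matter, it would have to label a substantial share of them, which is unlikely with so few labelled cells over so short a time.

We should therefore expect your value to track the true effect of the infusion on tubular SIX2 under these perfusion conditions, with little systematic bias but wide uncertainty. A clear positive value would support induction in the kidney's own cells, though it would not establish regeneration.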